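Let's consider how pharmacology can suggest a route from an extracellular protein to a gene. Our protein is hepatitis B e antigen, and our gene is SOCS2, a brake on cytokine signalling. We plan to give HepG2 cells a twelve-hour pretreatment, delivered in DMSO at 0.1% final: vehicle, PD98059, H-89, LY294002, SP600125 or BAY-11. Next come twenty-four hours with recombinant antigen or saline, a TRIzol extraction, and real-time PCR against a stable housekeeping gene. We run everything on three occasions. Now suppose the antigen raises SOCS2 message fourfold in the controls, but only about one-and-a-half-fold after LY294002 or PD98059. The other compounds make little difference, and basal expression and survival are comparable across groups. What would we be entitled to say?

We start with what each compound targets. LY294002 inhibits PI3K, and PD98059 blocks activation of MEK, upstream of ERK. Each cuts the rise above baseline from three units to about half a unit, removing roughly four-fifths of the response. Since basal expression and survival are comparable, we cannot put this down to dying cells or a shifted starting point.

Might the DMSO be responsible? At 0.1% it is well tolerated by HepG2 cells, and every group receives the same amount. We see the full fourfold induction in its presence, both with vehicle and with three other compounds, so the solvent cannot explain why these two differ.

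H-89, SP600125 and BAY-11 give us no sign that PKA, JNK or NF-κB is needed under these conditions. The experiment does not tell us whether the two sensitive pathways act in series or in parallel.

We are entitled to say that the antigen raises SOCS2 mRNA in HepG2 cells, and that the inhibitor pattern implicates PI3K and MEK–ERK signalling in most of that induction.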